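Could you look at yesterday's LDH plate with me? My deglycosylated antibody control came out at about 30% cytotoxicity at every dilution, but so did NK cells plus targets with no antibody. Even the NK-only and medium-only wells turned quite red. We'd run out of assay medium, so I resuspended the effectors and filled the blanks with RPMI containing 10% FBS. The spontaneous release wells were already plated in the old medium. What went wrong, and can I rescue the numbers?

The FBS is almost certainly the culprit. Serum contains LDH, which explains the red medium-only wells, and any phenol red adds a little background. Every well that received effectors got extra LDH that your spontaneous release wells lacked, and the calculation counted it as killing. Your deglycosylated control matches the no-antibody wells, so there is no sign that it is active.

You can probably rescue the antibody-dependent signal. Subtract the raw mean of the NK plus target wells without antibody from each antibody well, since these contain the same serum. Divide by maximum minus spontaneous release and multiply by 100, provided both of those were in the old medium at matching volumes. Don't subtract the FBS blank from either. If the maximum wells were in a different medium without a matching blank, plot the absorbance differences, which can still give you an EC50.

First check that the readings are within the linear range, as wells above roughly 2 to 3 absorbance units may be compressed. If you have refrigerated supernatant, dilute it and repeat the detection step. Otherwise, saturated wells are lost. Report the results as provisional percentage points above the no-antibody baseline, since this plate can't cleanly separate natural killing from serum background.

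To confirm the cause, run cell-free wells of RPMI with and without that FBS, including the final concentration in your cocultures (5% if you mixed equal volumes and the old medium was serum-free). This takes about half an hour. If yesterday's NK-only wells were well above what their serum explains, dying effectors probably contributed too, so check viability next time.

For the repeat, wash both cell types into one batch of phenol red-free RPMI with 1% BSA or 1 to 2% heat-inactivated FBS, and use it in every well. Include a medium plus lysis buffer blank, and keep spare supernatant at 4°C until you've seen the numbers, because freezing can reduce LDH activity.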